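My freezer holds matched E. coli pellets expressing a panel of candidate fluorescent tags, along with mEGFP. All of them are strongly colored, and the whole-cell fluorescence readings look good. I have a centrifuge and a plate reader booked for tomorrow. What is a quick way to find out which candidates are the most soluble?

Most people would sonicate, spin and read the supernatant. However, aggregates can fluoresce, and sonication can suspend them so that they pass as soluble. Use mild detergent alone: add 4 mL of B-PER per gram, rock for 15 minutes at room temperature, and centrifuge above 20,000 × g for 10 minutes. Bring both fractions to equal volume, subtract background, and rank by the supernatant's share of their combined fluorescence. Your mEGFP should extract well, confirming lysis. The evidence is anecdotal and labs disagree, so check by comparing a few split samples with and without sonication.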